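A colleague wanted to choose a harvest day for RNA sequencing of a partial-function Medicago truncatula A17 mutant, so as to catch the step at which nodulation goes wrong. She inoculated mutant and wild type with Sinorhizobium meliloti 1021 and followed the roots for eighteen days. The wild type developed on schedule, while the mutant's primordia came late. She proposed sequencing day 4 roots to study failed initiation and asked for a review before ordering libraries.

A nodulation time course describes one plant and bacterium pairing. Strain 1021 is a suboptimal partner for A17 and can exaggerate a weak allele's early delay even when wild-type timing looks normal. Before choosing a harvest day, inoculate both genotypes in parallel with 1021 and the highly compatible S. medicae WSM419 at equal density. Count primordia, white nodules and pink nodules around days 4, 10 and 18, and test whether the gap between genotypes changes with strain. If both strains show the delay, sequence early. If WSM419 removes it, call it strain-dependent and sample where a defect persists.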